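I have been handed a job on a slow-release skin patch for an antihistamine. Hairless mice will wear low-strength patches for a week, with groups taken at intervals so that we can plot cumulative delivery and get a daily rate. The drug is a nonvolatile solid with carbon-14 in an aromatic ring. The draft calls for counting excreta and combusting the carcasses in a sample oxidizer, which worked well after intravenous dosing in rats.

I need to ask where delivered carbon could go. The oxidizer only recovers what is still in the sample, so anything the mouse has already exhaled would look like poor patch delivery. The rat work doesn't reassure me, since mice may make CO₂ from a label that rats barely exhale. A quick oral test in mice wouldn't cap the loss either.

With low skin doses, breath can hold about a quarter of absorbed label. Support for that is slim and the cause is unknown, so I must measure it for this patch.

I'll pilot the weakest patch for the whole week, guarded against chewing, with each mouse in a sealed, flow-through glass chamber. Air will leave through two isopropanol traps and two of 1 N sodium hydroxide, in that order, on ice. I'll renew them at 4, 8, 12 and 24 hours and daily afterwards, counting each to spot breakthrough.

Delivery at each time will be body burden, excluding patch-site skin, plus cumulative excreta, rinses and exhaled label. The traps stay unless that pilot shows negligible exhalation.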